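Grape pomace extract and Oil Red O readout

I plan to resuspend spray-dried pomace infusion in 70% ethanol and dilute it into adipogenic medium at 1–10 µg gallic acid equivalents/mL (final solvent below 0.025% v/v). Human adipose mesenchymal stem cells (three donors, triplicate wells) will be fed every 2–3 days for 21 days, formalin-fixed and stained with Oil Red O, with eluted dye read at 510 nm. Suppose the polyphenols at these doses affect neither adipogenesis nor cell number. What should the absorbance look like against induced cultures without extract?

Eluted Oil Red O mainly reports the neutral lipid in each well. If differentiation and cell number are unchanged, a difference would have to come from something else that treated wells receive and the comparison wells lack. The two candidates are ethanol and grape pigment.

Ethanol does not cancel unless the comparison cultures receive it too, and it can influence differentiation and oxidative stress. However, 0.025% v/v is only about 4 mM, whereas such effects generally need tens of millimolar or more. Each feed replaces the medium, and some ethanol evaporates, so it does not accumulate over 21 days. Matching the solvent across wells is easy, but a measurable shift is unlikely either way.

Pigment deserves a look because anthocyanins absorb near 510 nm and tannins can bind to cells and matrix, a background that an extract-free blank would not remove. As a rough estimate, if anthocyanins made up a tenth of the top dose, they would be about 2 µM, giving an absorbance near 0.05 over 1 cm even in their fully coloured acidic form. To matter, much of the pigment from several feeds would have to persist and then dissolve with the dye. In practice, anthocyanins fade and degrade in warm neutral medium, and most leave with the medium changes and washes. Any tannin bound to fixed protein should largely stay behind during elution. The remaining colour should be small beside the signal from well-differentiated cultures.

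The absorbance should therefore be essentially the same as in induced cultures without extract, at about 100% of each donor's own control, with no trend from 1 to 10 µg gallic acid equivalents/mL. Absolute readings may differ considerably between donors, but treated and untreated wells from the same donor should agree within ordinary well-to-well scatter.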